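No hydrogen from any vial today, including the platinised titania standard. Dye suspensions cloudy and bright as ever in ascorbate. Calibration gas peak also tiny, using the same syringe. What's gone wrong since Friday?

Suspect the syringe first, most likely a leaking plunger or a needle plugged with septum. The calibration gas involves no photochemistry, so its tiny peak puts the fault in sampling or the GC. Your vials may well have made hydrogen, so keep them sealed.

Inject the calibration gas with a different gastight syringe and a fresh needle. If Friday's peak area returns, you have your answer. Otherwise, work down the rest of this list.

- The syringe is easy to check. Push air through it into water and look for a steady stream of bubbles, then bury the tip in a rubber bung and compress the plunger, which should spring back. Replace the needle or plunger seal as needed.
- The inlet septum may be leaking, especially if retention times have shifted or the pressure is unsteady. Cool the inlet, replace the septum and check the fittings.
- The carrier gas may have changed. With a thermal conductivity detector you want argon or nitrogen, because helium gives a tiny hydrogen response. Ask whether anyone swapped a cylinder over the weekend, and check the supply pressure.
- The detector or method may have been reset. Compare filament status, reference flow, range, polarity and split with Friday's file, and confirm that carrier is flowing before turning the filament on.

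An air injection with the good syringe helps separate these. If the air peaks are also smaller than usual, suspect a leak or detector setting. If they are normal or larger while hydrogen stays tiny, check the carrier identity and draw fresh calibration gas through a flushed line.

Once the calibration is back, measure the titania vial, then the dyes. Only if titania is still blank should you check the lamp and vial seals. Treat late readings as lower limits, since hydrogen escapes through pierced septa, and rerun anything you need to quote. A calibration injection before each day's irradiation will catch this early next time.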